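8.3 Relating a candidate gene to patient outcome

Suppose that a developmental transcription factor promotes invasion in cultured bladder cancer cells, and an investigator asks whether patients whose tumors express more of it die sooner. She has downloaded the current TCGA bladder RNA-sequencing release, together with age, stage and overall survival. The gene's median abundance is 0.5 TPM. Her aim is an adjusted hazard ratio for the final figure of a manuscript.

Download a second, separately processed quantification before modeling; UCSC Xena offers both STAR and legacy RSEM values, already logged. With so few reads, processing can reorder patients: sources may correlate at only about 0.4 and support different conclusions, which one hazard ratio conceals. The evidence is limited, so measure agreement for your own gene. Designate the primary source beforehand, retain shared patients, and calculate their correlation across sources. Standardize each as z = (x − mean)/SD, fit identical Cox models, and report both estimates with intervals and the correlation. If conclusions diverge, label the primary result processing-sensitive.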